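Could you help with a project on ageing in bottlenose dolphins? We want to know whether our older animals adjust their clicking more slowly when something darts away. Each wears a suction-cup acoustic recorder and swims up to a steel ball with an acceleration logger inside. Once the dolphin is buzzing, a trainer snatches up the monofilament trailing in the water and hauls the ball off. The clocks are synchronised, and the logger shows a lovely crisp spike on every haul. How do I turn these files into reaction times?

Start the clock from the echoes each dolphin received. Your crisp spike probably marks the trailing line coming taut and swivelling the ball, and a swivelled ball sounds much the same. That stage may last about a tenth of a second, comparable to the reaction itself, so differences in line handling could pass for ageing. Integrating acceleration will not reliably help, since tilt mixes gravity into it.

1. Bandpass the audio around your dolphins' click frequencies, take the Hilbert envelope, and cut out a segment after every click.

2. Draw each segment in decibels as a column at its click time, one inter-click interval wide. Convert delay to range by multiplying by half the sound speed. This is an echogram.

3. Keep hauls where the ball outran the dolphin, so that its trace forms a sharp V. Discard slow or hidden turns.

4. Put time zero at the tip of the V. Picking by hand can be good to about 10 ms, so do not agonise over neighbouring clicks.

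5. Grade each haul with the logger. Subtract gravity and take root-mean-square acceleration for 500 ms from the first spike. Harder hauls tend to bring large responses sooner, so compare ages at similar strengths.

6. For each dolphin, calculate the fraction of interval changes that are positive in 50 ms bins, from 500 ms before zero to 500 ms after.

7. Pair trials randomly 1,000 times, imposing one trial's delay from buzz start to zero on the other's buzz. Latency is the first bin after zero that exceeds this chance level.

Measure your own spike-to-tip gap instead of subtracting a standard amount. Check that echo strength and slope barely change within it, since that is your only evidence that the dolphin misses it. The tip also comes slightly after the ball starts travelling, so if turns are rounded or responses appear by zero, also report latency from the first slope change.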